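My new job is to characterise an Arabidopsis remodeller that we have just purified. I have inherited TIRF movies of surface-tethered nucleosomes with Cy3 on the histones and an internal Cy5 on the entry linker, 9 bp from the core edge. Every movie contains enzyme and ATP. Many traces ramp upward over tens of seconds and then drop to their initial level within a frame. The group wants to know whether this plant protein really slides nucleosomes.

The ramps cannot answer that yet. An enzyme that simply binds can raise FRET slowly, to around half the ATP-driven change, and the drops can be just as common. I will film substrate alone, then with protein, with protein and non-hydrolysable analogue, and with protein and ATP. After removing blinking and bleaching, I can compare peak heights and drop frequencies for a single histone labelling class. Only what ATP adds counts towards motor activity.

The Cy5 worries me too. Sliding forces it into the core, where it could stall a perfectly good enzyme and send the DNA back. That effect is not seen consistently between labs, and its steric explanation is unproven, so I must check it with this protein.

The essential experiment is a native gel of matched sliding reactions on our construct, an unlabelled copy and an exit-labelled copy. For each lane I will note where the product runs and calculate product/total nucleosome intensity. If ours lags, I will describe the drops as possible label-induced failures and switch to exit labelling, keeping the entry linker long.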